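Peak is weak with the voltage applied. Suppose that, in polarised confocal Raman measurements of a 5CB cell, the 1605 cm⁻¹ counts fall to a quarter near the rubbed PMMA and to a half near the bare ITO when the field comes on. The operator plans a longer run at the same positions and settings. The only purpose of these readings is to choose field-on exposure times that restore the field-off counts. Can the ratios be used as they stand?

Yes. Raw off/on ratios mislead when they are read as evidence of different reorientation between depths, because that gap in 5CB is mostly optical and largely disappears on normalising to the 625 cm⁻¹ band. Here the quantity wanted is the number of counts reaching the detector, and a lost count needs replacing whatever caused the loss. Normalising would remove part of the very drop that the exposure must make up.

Multiply each field-off exposure by its raw S_off/S_on. Expose four times as long near the PMMA and twice as long near the ITO.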